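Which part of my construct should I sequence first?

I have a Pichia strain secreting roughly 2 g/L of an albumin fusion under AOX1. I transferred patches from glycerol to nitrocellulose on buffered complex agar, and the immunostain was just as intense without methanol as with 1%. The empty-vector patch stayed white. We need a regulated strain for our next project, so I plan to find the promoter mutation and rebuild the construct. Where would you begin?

Hold off on rebuilding, because a normal AOX1 promoter could give that result. With such a productive strain, slight derepression after leaving glycerol may load the membrane enough to saturate the stain. That explanation is unproven, so test regulation directly. Grow cultures with and without methanol at matched density, keeping them apart to exclude vapor, and compare serial dilutions of their supernatants by Western blot. If the induced sample needs much more dilution to give the same unsaturated band, your strain is regulated. Keep the empty vector as your plate negative.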